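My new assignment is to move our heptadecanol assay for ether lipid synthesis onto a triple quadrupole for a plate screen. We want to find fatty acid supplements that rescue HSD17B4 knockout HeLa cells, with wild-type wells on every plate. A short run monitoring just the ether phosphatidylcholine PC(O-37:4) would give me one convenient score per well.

Heptadecanol enters both ether phosphatidylethanolamine (PE) and ether PC, but this instrument records only what I request. With palmitate, these knockouts regain nearly all their PE labeling while PC doesn't budge, and wild type loses much PC labeling but little PE. My shortcut would score palmitate as useless, even inhibitory.

Other fatty acids may differ, so I'll acquire PE(O-39:7) alongside PC(O-37:4) throughout. Each gets normalized to its class standard and protein, has its no-heptadecanol vehicle background subtracted, and keeps its own column. I'll reject nothing on PC alone and list PE-only recoveries as ether PE rescues.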